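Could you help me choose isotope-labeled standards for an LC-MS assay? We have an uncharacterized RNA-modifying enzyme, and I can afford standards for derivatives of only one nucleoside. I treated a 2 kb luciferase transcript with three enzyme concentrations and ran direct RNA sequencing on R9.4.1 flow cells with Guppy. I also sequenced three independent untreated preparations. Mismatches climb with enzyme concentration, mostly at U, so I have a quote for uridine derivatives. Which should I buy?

Hold the order until you have checked the parent base. With this pore and caller, U is already the least reliable base, and it can take most of the added mismatches even when cytidine is modified. Subtracting the overall untreated rate leaves that bias intact.

Your existing reads allow a better test:

1. Calculate mismatches / (matches + mismatches) at every position in every sample.
2. Subtract each position's mean untreated rate from its treated rate. Use disagreement among untreated preparations to set minimum coverage and a noise threshold.
3. Rank the differences, and count reference bases in the highest and lowest 5%, about 100 sites each.
4. Look for a base enriched at the top against both the bottom and the whole transcript. It should persist at other cutoffs and vanish when you compare untreated samples.

Shortlist derivatives of that base. The ranking cannot establish which derivative you have, and it is unreliable for 2′-O-methylation. Its validation is also thin, so try it on your transcript made with a known modification before spending the budget.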